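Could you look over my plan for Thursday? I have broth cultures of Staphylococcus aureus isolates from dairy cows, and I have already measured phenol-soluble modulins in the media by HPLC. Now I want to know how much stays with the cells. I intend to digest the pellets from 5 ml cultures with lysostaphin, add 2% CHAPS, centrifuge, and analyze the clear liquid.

Skip the digestion, because it tends to lower peptide recovery, possibly through adsorption to released proteins or lipids. Instead, vortex each intact pellet for 10 minutes in 300 µl of 6 M guanidine hydrochloride or 2% CHAPS. Spin at about 20,000g for 5 minutes and prepare that supernatant for HPLC.

Report the result as extractable surface peptide. A cleared lysate would not give you the whole cell-associated pool. The effect has not been established across strains, so compare digested and undigested halves of one pellet to see its size in yours.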